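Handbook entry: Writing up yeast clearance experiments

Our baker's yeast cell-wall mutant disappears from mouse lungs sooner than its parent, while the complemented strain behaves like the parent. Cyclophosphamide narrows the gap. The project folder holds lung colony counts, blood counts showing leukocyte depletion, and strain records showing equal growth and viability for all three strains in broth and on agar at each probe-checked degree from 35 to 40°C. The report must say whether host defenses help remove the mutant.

Report the rescue as support for immune control, using the usual analysis.

1. Cite the strain records. Cyclophosphamide can cool mice by about 1°C and thereby rescue a mutant that fails near their nightly 38°C peak. This mutant matches its parent from 35 to 40°C, so cooling offers it no special advantage.
2. Test the strain-by-treatment interaction on log10 counts, because the claim requires the mutant to gain more than the parent.
3. Describe the defense as cyclophosphamide-sensitive, because this broadly acting drug cannot identify a particular cell type.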